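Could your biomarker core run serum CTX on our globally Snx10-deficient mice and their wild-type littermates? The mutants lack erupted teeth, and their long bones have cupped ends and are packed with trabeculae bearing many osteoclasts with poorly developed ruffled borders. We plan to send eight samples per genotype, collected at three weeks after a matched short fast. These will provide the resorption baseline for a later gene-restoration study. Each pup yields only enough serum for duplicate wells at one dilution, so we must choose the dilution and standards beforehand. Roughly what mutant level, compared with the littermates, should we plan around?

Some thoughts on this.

Should I expect very low CTX? Unerupted teeth, crowded trabeculae and poor ruffled borders all say that each osteoclast resorbs badly. In a dish, I would expect little CTX. But serum reflects output from the whole skeleton, balanced against clearance.

How might that total add up? Suppose each cell retains a fifth to a third of normal collagen breakdown. Suppose there are three to five times as many cells on the enlarged bone surface. Those illustrative figures give roughly 0.6 to 1.7 times normal output. These pups are probably small too, so the fragments enter less fluid. A large fall is hardly assured.

What do the cupped ends tell me? They suggest rickets on top of osteopetrosis. Snx10 also supports stomach acid secretion, so a global deficiency impairs calcium absorption. Low calcium should raise parathyroid hormone and drive collagen turnover. Poorly mineralized matrix also needs less acid before proteases can reach it. Fragments could therefore escape even while mineral removal fails. That pushes my estimate upward.

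Could feeding or age distort the comparison? The matched fast and littermates make those risks small. Age does matter for the range, because healthy pups at three weeks already have high CTX. Running the serum concentrated to catch a low mutant signal could put samples above the top standard.

I would plan around mutants at roughly twice the littermate level, allowing for half to four times. I am moderately confident that CTX will not be strongly reduced, and less sure of the size of any rise. Choose one dilution that puts wild type in the lower part of the reliable curve, with standards reaching at least four times higher. Set it beforehand with spare wild-type serum of the same age. For the restoration study, read CTX alongside bone histology, since a successful rescue might lower it.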